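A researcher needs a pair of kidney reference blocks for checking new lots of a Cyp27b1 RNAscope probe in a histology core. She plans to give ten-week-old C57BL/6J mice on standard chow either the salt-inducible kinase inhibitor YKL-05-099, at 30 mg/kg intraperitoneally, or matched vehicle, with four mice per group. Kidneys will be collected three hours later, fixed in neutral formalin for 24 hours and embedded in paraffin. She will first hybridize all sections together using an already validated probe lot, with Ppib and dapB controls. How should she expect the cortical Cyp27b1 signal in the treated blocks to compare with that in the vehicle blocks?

The direction of change follows from how the proximal tubule controls Cyp27b1. Salt-inducible kinases phosphorylate CRTC coactivators and hold them in the cytoplasm. Parathyroid hormone, acting through cAMP and protein kinase A, inhibits these kinases, allowing CRTCs to join CREB at the gene's renal enhancers. YKL-05-099 inhibits the same kinases directly, so it should imitate the hormone and raise transcription, provided enough reaches the kidney. The compound is suited to systemic dosing, and 30 mg/kg intraperitoneally should give adequate exposure in such a well-perfused organ.

Timing could undermine this if feedback arrived first. Rising calcitriol, followed by higher FGF23 and calcium and lower parathyroid hormone, will eventually oppose the induction. Three hours, though, is long enough for a direct transcriptional response to accumulate and early for that loop to reverse it. The drug also acts downstream of the hormone receptor, so falling parathyroid hormone would do little to cancel its effect.

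A high baseline could also narrow the contrast, as it would in animals deprived of calcium or vitamin D. These are healthy adults on replete chow, in which expression is low and has ample room to rise. Vehicle sections should show sparse dots, though they should not be expected to be blank.

Finally, the assay might conceal a real difference through poor RNA preservation or a faulty probe. Twenty-four hours in neutral formalin is standard for RNAscope, the lot is validated, and hybridizing everything together with Ppib and dapB already covers RNA quality and background. Dots may merge in strongly induced cells, but that would not hide the difference.

She should expect clearly stronger cortical Cyp27b1 signal in the treated blocks, with more positive proximal tubule cells and more dots and clusters per cell. The direction is highly likely, while the exact fold change is less predictable. The design can go ahead unchanged and should supply a useful high and low reference pair.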